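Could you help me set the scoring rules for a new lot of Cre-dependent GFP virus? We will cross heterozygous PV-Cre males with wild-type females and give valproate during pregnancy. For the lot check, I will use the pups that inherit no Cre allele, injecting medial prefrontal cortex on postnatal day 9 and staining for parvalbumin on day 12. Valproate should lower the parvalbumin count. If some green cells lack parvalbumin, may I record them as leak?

Yes. That call would be risky in their Cre-carrying siblings. In those pups, prenatal valproate leaves extra prefrontal neurons that contain Cre without detectable parvalbumin, so the virus can label them legitimately. There you would stain treated and control pups for Cre at injection age and, if it held, keep such cells for comparison.

Your lot check uses pups with no Cre allele, so Cre cannot account for any labeling. Confirm the genotypes, count every GFP-positive cell around each injection site, and record them all as leak, whatever their parvalbumin staining.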